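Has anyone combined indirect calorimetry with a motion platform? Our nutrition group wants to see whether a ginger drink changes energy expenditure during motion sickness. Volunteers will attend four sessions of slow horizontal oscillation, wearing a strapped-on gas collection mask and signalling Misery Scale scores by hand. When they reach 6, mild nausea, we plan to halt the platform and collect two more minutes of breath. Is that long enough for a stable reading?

The mask is still strapped on when nausea starts, and that matters more than your averaging window. Vomiting into it risks aspiration. Although retching is three scores above 6, the scale says nothing about timing. With repeated provocative sessions, something like a quarter of people may retch or vomit within half a minute of mild nausea, even when you halt the motion.

Since vomiting is unacceptable in this setup, stop and unmask at the first score of 4 or higher. Collect your breath data earlier in the exposure. Use a quick-release mask, keep an attendant beside the volunteer, and have every change signalled at once. Never squeeze in another minute because scores have flattened, and do not assume ginger protects anyone. For steadily rising responses, you can compare sickness between drinks using final score divided by exposure time.

The earlier cutoff is unproven, and the rate is a rough guide that may differ in your population. Mention vomiting in consent, pilot without masks, and count events per person and session, including during recovery.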